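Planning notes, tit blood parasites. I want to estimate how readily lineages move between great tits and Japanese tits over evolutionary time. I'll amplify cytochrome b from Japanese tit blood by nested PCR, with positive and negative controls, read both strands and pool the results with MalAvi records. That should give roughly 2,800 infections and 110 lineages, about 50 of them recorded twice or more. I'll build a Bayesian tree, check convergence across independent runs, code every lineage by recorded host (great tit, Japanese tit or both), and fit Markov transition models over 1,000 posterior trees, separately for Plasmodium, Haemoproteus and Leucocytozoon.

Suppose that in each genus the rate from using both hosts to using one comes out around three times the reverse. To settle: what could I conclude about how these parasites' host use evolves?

A threefold excess of transitions from both hosts to one suggests a drift towards specialisation, but the model treats each recorded host range as known. About 60 of the 110 lineages have been seen once, and a single record can only be coded as one host. These lineages supply roughly 2% of the infections but 55% of the tips. Even a lineage found equally readily in both birds would look restricted half the time with two records, and a quarter of the time with three.

That bias is large enough to produce the whole result. When states are intermingled across a tree, the rate ratio largely tracks their frequencies. Treating host use as one versus both, a ratio of three corresponds to about a quarter of lineages using both, or roughly 28. All of those must be among the 50 recorded repeatedly, where the split would be 28 to 22, giving a ratio near one. Rare variants beside common two-host relatives will look like repeated, rapid losses of a host. Convergence and 1,000 trees cannot reveal this miscoding, and agreement among genera is expected because all three share it.

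Opportunity is a second limitation. The two tits have largely separate ranges, so even a well-sampled lineage may be missing from one because it never meets it. It may also infect many other bird species.

The ratio therefore would not show that these parasites evolve towards specialisation, and sparse detection is its likeliest explanation. The models should be refitted with singletons coded as ambiguous between their recorded host and both, or with detection modelled from record counts and sampling effort, then checked at increasing minimum record counts. The asymmetry will probably shrink and could reverse. With only about 17 repeatedly recorded lineages per genus, its direction may remain unresolved.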